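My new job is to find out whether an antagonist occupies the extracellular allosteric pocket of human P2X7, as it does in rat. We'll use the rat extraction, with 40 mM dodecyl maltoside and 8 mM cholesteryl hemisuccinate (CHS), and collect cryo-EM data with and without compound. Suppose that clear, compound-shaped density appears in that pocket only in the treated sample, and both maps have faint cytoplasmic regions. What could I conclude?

I'd be judging one species under conditions developed for another, which can make features disappear merely because the setting is wrong for it. It's how a bacterial mutant comes to look unprotected by indole against an antibiotic when tested only at its parent's preferred dose.

That may well happen here. Human P2X7 needs about 17 mM CHS for a complete map, so the faint regions wouldn't demonstrate natural flexibility. To mislead me, though, the loss would have to reach the part I'm asking about. Low CHS leaves the extracellular and transmembrane domains nearly unchanged, and my pocket is extracellular. My answer would also rest on density that is present, with a matched control.

I could conclude that the antagonist binds that pocket. I'll keep the extraction as planned and model the compound with its surrounding side chains.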